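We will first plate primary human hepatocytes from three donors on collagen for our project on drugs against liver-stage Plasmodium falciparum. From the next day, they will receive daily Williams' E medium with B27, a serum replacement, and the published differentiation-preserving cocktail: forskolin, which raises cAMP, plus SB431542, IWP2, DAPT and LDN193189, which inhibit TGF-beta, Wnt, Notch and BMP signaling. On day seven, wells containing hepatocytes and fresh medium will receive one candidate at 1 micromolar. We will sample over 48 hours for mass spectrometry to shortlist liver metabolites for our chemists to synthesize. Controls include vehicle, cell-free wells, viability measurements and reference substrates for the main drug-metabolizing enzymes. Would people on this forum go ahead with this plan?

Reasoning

The five additives are themselves drug-like molecules, so the hepatocytes may turn them into products that we could mistake for metabolites of our candidate. Cell-free wells would not reveal those, because they lack the enzymes. The vehicle wells, however, contain the same cells and cocktail, so those products should appear there too. A real candidate metabolite should appear only after dosing, with a mass and fragments that make sense for the parent, while the cell-free wells expose simple chemical breakdown.

A more serious thought is that our cultures see this cocktail and a patient's liver does not. Forskolin can induce CYP3A4, and the additives could compete with a 1 micromolar candidate for enzymes. Either effect would change how much drug travels down each route, but would generally leave the products of a given enzyme the same. That would matter for predicting clearance or exact proportions in patients, whereas we only need a list of structures worth making. We would be hurt if a major route were nearly silent, through inhibition or a week of lost differentiation, and the reference substrates test for exactly that. Three donors also make it less likely that one poor metabolizer hides a route.

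Then there is the albumin in B27, which can bind a greasy candidate, lower its free concentration and slow turnover. Binding is reversible, though, so drug is released as the cells consume it, and 48 hours gives products time to accumulate. Even one percent conversion would give 10 nanomolar, usually within reach of mass spectrometry. Sampling along the way should catch early products that are later conjugated, and the viability measurements would tell us if turnover stopped because the cells were dying.

Yes, we would go ahead as planned. We can be fairly confident that the existing controls cover the likely ways of being misled, and that these cultures will give the chemists a sensible shortlist.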